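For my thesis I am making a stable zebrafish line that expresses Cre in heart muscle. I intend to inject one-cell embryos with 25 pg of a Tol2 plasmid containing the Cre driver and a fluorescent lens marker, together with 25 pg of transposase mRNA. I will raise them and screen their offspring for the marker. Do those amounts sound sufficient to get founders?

Founders arise when transposase, translated from your mRNA, moves the construct from the plasmid into a chromosome in cells that later form gametes. What you will count in the offspring is therefore inherited DNA integration, and your amounts are standard for that.

Tens of picograms would be far too little if you were injecting TAT-Cre protein to recombine a floxed allele throughout an embryo, a job that takes roughly 1–2 ng. Your needle contains no Cre protein, and the fish will make their own from the transgene. Nanograms of plasmid would kill or deform many embryos.

Mix clean plasmid and intact transposase mRNA at 25 ng/µL each, and inject a calibrated 1 nL into the cell. Raise healthy larvae that show the lens marker, even patchily. Outcross the adults and screen about 100 offspring from each, then cross marker-positive descendants to a lox reporter to check that recombination is confined to heart muscle. Go ahead with 25 pg of each component.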